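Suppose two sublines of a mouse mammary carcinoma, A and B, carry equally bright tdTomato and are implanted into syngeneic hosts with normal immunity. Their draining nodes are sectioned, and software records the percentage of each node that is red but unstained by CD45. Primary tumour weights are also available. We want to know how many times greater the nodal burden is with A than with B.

Reporter reaches a node both within migrating cancer cells and as released material. Macrophages ingest some of that material, while follicular dendritic cells (FDCs) retain some, apparently as immune complexes.

Even perfect CD45 exclusion removes only the leukocytes, because FDCs are stromal. The recorded signal is therefore S = T + F, where T is tumour area and F is FDC-associated area.

F requires a labelled primary but no metastasis. Hence S can be positive when T is zero, although tumour-naive controls stay blank.

If F is similar between groups, the observed ratio is (T_A + F) / (T_B + F), which approaches one as F grows. Recovering T thus requires locating F in each section.

Stain at least three separated levels for IgD to find follicles and CD21/35 to find their networks. Exclude signal following those networks, along with macrophage puncta, and retain intact, nucleated, reporter-filled cells lacking these markers. Then:

Burden (%) = 100 × Σ confirmed tumour area / Σ node area.

Since T also depends on primary growth, compare size-matched tumours. Evidence for F's magnitude comes from one model, so measure it separately in yours.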